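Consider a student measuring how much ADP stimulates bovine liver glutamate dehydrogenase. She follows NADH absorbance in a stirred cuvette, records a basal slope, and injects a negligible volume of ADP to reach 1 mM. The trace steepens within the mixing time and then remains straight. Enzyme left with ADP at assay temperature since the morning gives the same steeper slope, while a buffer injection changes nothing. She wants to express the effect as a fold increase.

A ratio of rates describes full activation provided that the enzyme has finished responding when it is measured. Some enzymes need considerable time. Trypanosoma brucei S-adenosylmethionine decarboxylase, for example, appears to respond slowly even to millimolar putrescine. It is therefore held for about two hours at 37°C, with and without activator, before substrate is added. This treatment reportedly preserves basal activity, and omitting it risks understating the effect.

The student's records show no comparable delay. The new rate is established as soon as the solution is mixed, and hours of contact with ADP add nothing to it. Preincubation would serve no purpose here, and the ordinary calculation applies.

She should fit one straight line before the injection and another after it, excluding the mixing disturbance. After subtracting any enzyme-free drift from each slope, she divides the second by the first. The extinction coefficient and path length cancel, so absorbance need not be converted to concentration. She then repeats the measurement in fresh cuvettes and reports the mean ratio and its spread, stating the temperature and the concentrations of ADP and substrates.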